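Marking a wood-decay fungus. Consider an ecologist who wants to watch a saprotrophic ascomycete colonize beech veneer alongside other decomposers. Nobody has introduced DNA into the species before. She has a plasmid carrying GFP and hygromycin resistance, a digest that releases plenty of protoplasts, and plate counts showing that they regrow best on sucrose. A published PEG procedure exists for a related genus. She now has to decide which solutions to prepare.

Her most important decision is to treat the sugar in the transformation solutions as a variable. Borrowing a relative's buffer or adopting the best regeneration sugar can fail almost completely. In Ilyonectria, mannitol can give tens of times more transformants than sorbitol or sucrose, or the only transformants, even where sucrose supports better regrowth. The mechanism is unknown, and osmolarity alone does not explain it.

First, prepare three versions of STC, the sugar, Tris and calcium buffer. Each 100 mL contains 20 g of mannitol, sorbitol or sucrose, 0.735 g CaCl₂·2H₂O and 5 mL of 1 M Tris-HCl at pH 8.0. Mannitol is close to saturation but usable, so warm it to dissolve and watch for crystals. Because this recipe gives only 0.58 M sucrose, add a 1.10 M sucrose version to match the others.

Second, make 20%, 40% and 60% PEG4000 in each buffer and test every pairing in triplicate. Changing one factor at a time is unreliable, since the wrong PEG level can make every sugar look useless.

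Third, divide one protoplast batch among the buffers at 2 × 10⁷/mL. Mix 200 µL with 10 µg plasmid, keep on ice for 30 minutes, slowly add 1 mL of the matching PEG solution, and wait another 30 minutes.

Fourth, recover all samples overnight in one osmotically stabilized medium and embed them in one selective agar, using a hygromycin dose that stops untransformed controls. Choose the pairing with the most transformants, and compare plating sugars separately afterwards.

Finally, verify lines by PCR and fluorescence against the wild type after six subcultures.

The evidence favouring mannitol is narrow, and many fungi transform well in the other sugars. For this decomposer it is a candidate, and her own counts must decide.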